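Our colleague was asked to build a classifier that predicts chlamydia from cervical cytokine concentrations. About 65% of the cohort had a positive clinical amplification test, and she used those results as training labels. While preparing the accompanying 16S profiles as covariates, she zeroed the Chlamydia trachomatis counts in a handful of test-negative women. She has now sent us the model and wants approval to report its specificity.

Treating the diagnostic as truth is customary, but its low detection limit cannot rescue a swab that missed the organisms. At this prevalence, 95% sensitivity leaves roughly one negative in twelve infected. Her model could be penalized for correctly recognizing those women.

She should restore the counts and test the women concerned by replicate chlamydial qPCR on separately extracted cervical specimens. Most may confirm, though evidence is slim, so blanks and women negative by both methods should establish background. She should then relabel confirmed cases, retrain, and report specificity under both labelings.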